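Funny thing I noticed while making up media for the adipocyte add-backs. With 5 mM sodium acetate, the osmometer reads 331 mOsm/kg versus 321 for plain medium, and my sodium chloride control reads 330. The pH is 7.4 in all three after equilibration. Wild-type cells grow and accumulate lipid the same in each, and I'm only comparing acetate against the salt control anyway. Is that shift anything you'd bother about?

No, I wouldn't bother about it. Sodium acetate dissociates into two ions, so 5 mM should add about 10 mOsm/kg, which is just what you measured. The 1 mOsm/kg difference from your sodium chloride control is within ordinary osmometer repeatability.

Your comparison is matched for sodium, osmolality and pH, and the wild-type cells show no effect of the 3% rise on growth or lipid accumulation. Put the three readings in your methods and carry on with the add-backs as planned.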